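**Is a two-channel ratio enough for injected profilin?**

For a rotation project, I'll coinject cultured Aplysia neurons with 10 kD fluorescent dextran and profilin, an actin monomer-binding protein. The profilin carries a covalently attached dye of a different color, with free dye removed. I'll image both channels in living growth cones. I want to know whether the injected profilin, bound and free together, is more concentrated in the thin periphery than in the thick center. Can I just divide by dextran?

**Best answer:** Yes, that ratio answers your question.

The similar-looking experiment that needs more work is staining fixed cones with fluorescent DNase I and reading all the signal as soluble actin monomer. In cultured Aplysia growth cones, extracting live cells with detergent eliminates most of that staining at the periphery but leaves a bigger fraction in the center. People using that stain compare extracted and fixed-first cells region by region, because a thickness correction cannot reveal what their probe is attached to.

Your dye is attached to the very molecule you want to count, and you are counting it whether it is bound or free. No staining reagent stands between the protein and the signal. Profilin sitting on an organelle or another protein belongs in your total, so an extracted coverslip has nothing to correct.

Subtract background from both channels and divide mean profilin intensity by mean dextran intensity in each region. Then divide the peripheral ratio by the central ratio for each cone, and report that as the peripheral enrichment of injected profilin.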